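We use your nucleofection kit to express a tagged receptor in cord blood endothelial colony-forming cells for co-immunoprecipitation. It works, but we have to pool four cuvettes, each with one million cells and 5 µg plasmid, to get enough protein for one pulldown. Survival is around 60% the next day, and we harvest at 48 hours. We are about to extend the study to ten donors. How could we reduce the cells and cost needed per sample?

For ten donors, I'd switch to a lentiviral vector, provided you have the containment and the receptor tolerates sustained expression. Transduce about 100,000 early-passage cells per donor at an MOI of 2 to 5, select, and expand. One virus batch can cover the study without cuvettes, and moderate expression reduces spurious interactions.

If you prefer to keep nucleofection, test these changes on one donor:

- Compare harvests at 16, 24 and 48 hours. Expression often peaks within the first day, so this is the cheapest likely gain.
- Try two million cells per cuvette, which could halve kit use if survival holds.
- Compare 2 and 5 µg of endotoxin-free plasmid, since less DNA may improve survival. Your 60% is already reasonable.
- Lyse in 200 to 300 µl, use 10 to 20 µl of high-affinity anti-tag magnetic beads, and elute in about 20 µl so you can load it all.

Modified mRNA is the best transient alternative, as it usually reaches most endothelial cells with little toxicity. Start with 1 to 2 µg per well of a six-well plate, using an mRNA lipid reagent, and harvest at 12 to 24 hours. A cheaper option, though less certain in your cells, is a four-hour lipofection with 2.5 µg plasmid per million cells. Keep 5 µM MRT67307, a TBK1/IKKε inhibitor, present for the first 24 hours, since DNA sensing can suppress expression. Harvest at 48 hours, and check yield and binding partners against nucleofection.

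Before scaling up, blot the insoluble pellet and unbound fraction. Receptor in the pellet calls for better extraction, such as 1% dodecyl maltoside, while unbound receptor calls for better capture.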